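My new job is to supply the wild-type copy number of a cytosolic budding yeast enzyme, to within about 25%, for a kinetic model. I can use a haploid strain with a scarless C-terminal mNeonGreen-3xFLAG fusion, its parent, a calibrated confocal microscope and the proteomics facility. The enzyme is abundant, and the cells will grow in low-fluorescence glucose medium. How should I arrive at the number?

Background would be most people's first thought, but an abundant enzyme in that medium should stand well clear of it. My real question is whether the thing I can most easily count is as plentiful as the thing I've been asked about. An appendage can affect a molecule's synthesis or lifetime, and observing only the version that carries it gives me no way to tell.

The fusion would be my proxy for the parent's enzyme. If it is depleted, I would give the modellers too few copies, and they might compensate by fitting too high a catalytic rate.

I know that in the cyanobacterium Synechococcus elongatus this same scarless tag tends to halve abundance, possibly through degradation, so that 10,000 counted molecules suggests about 20,000 native ones. That rule is tentative even there, and most yeast proteins show no clear drop when tagged. Automatic doubling would be unjustified here, but a loss of that size would far exceed my tolerance, so I need to check.

I'll grow four tagged and four parental cultures together, and count the fusion by microscopy. Whole-cell lysates from those cultures will go for mass spectrometry, using native peptides present in both strains. I'll normalize to the bulk proteome, because a binding partner might decline too and hide the loss. A western blot will check for free fluorophore, which would inflate the count. The number I hand over will be the fluorescent count divided by my measured tagged-to-wild-type ratio, with the uncertainty of both carried through.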